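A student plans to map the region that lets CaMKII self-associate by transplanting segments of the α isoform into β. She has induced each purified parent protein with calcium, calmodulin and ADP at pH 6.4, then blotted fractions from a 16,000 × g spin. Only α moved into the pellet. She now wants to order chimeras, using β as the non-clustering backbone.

1. Do her data justify that backbone?

They do not. Most β clusters escape 16,000 × g, probably being smaller or less dense, so her chimeras might map sedimentation behavior instead of the ability to cluster.

2. What should she do before ordering?

She should pre-clear the stocks for 45 min, induce, and spin for 30 min, running both spins at 100,000 × g and 4 °C.

3. How can she distinguish clusters from sedimented free holoenzymes?

She should compare pellet/(pellet + supernatant) with identically spun non-induced controls. An increase indicates clustering.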